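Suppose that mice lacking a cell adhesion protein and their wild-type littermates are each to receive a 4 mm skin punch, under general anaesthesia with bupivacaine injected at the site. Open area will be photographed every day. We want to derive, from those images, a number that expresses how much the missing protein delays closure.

Let r(t) = A(t)/A(0), the fraction of the wound still open. Write the wild-type mean as w(t) and the mutant mean as w(t) + g(t). A drug adds b(t) to wild types and c(t) to mutants, so:

Observed gap = g(t) + c(t) − b(t).

Identical doses do not force b to equal c. When b exceeds c, a real delay shrinks or vanishes, however often we measure.

Wound-site bupivacaine makes b positive for about five days in adult male 129 mice, and can mask the transglutaminase 2 knockout's delay. For our gene, we treat masking as possible.

Substituting sterile 0.9% saline removes both bupivacaine terms. Retain general anaesthesia, wound matched groups together, and agree uniform pain relief with the veterinarian. Because early lags can disappear by closure, summarise each mouse's blinded measurements with the trapezoid rule:

S = r(0)/2 + r(1) + r(2) + r(3) + r(4) + r(5)/2.

The drug's effect differs among labs, so estimate b by randomising concurrent wild types to bupivacaine or saline. A higher S with the drug is the expected warning. Since that check leaves c unknown, report mutant minus wild-type mean S from saline-injected mice.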